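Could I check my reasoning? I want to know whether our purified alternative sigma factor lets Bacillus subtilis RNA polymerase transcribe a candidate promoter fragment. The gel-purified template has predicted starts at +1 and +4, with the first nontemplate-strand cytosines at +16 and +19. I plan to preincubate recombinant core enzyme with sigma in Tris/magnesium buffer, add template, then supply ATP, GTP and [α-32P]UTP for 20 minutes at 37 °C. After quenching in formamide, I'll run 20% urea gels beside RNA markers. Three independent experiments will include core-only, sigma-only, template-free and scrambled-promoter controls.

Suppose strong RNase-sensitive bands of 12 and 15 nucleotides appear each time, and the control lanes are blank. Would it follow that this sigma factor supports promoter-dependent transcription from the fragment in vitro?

We can first work out what the polymerase should make without CTP. The RNA matches the nontemplate strand, so synthesis should halt just before the cytosine at +16. Starting at +1 gives 15 nucleotides, and starting at +4 gives 12. The cytosine at +19 matters only if there is readthrough. Both bands therefore fit the predicted starts and a shared stopping point.

Now, halted transcription assays work especially well with E. coli polymerase on promoters that form stable open complexes. Bacillus polymerase often forms less stable ones, and alternative sigma factors can be fussier about melting DNA. But we have no heparin challenge here, and nucleotides are available for 20 minutes to capture complexes as they open. Instability would mainly threaten a false negative, whereas we are supposing strong bands.

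Could something else make short labelled RNA? Core enzyme can start at DNA ends or nicks, but that should show in the core-only or scrambled-promoter lanes. Recombinant proteins can carry host sigma or polymerase, which the core-only and sigma-only lanes make unlikely explanations. A trace of host sigma in the sigma preparation is formally possible, but it would need to copurify without active core and drive strong synthesis at just the predicted lengths. Extension of contaminating RNA should appear without template, and RNase sensitivity argues against labelled DNA.

The remaining question is what each band represents. The shorter one could be a paused, abortive or cleaved product from +1, and short RNAs can migrate slightly differently from markers because of sequence and terminal phosphates. Those possibilities would matter if we claimed to have mapped two starts or shown full-length elongation. They still require initiation that depends on both sigma and the promoter sequence, which is what you are asking.

So yes, I would accept that this sigma factor supports promoter-dependent transcription from the fragment in vitro, and I would go ahead as planned. With those controls blank, I am quite confident the risk of a misleading positive is small.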